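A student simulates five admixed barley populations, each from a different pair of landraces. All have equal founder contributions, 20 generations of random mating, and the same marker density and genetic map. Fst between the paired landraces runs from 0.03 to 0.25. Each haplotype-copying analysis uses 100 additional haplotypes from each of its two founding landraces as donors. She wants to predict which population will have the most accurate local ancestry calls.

Question 1. When does source Fst become a poor guide to accuracy?

Answer. It misleads when unsampled sources are inferred through panels about equally related to both. Their divergence is then largely hidden from the model.

Question 2. Does that apply to this barley?

Answer. No. The donors come from the founding landraces themselves, in equal numbers, while dates and proportions are fixed.

Question 3. What should she predict?

Answer. Accuracy should generally rise with Fst, making the 0.25 pair the best bet. She can score the calls against the simulated truth as usual.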